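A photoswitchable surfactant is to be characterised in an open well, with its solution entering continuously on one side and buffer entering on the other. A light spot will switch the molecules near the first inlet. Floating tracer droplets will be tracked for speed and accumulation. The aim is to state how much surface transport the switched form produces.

Equating tracer speed with switching-driven speed would include anything the feeds or lamp contribute. Feeds alone can suffice: opposed acid and base streams circulate one amine-aldehyde emulsion without its surfactant product, although clustering requires that product. A photoswitch needs its own test.

The switched form requires two inputs, the compound and the light. Removing either prevents its formation while leaving the other's effects in place. It follows that three runs are needed at identical feed rates and depth: compound with light, compound kept unswitched, and light without compound.

Average tracer speeds over the same region and interval, calling them V, U and L respectively. V − U shows what illumination adds, but could include heating. V − L shows what the compound adds, but could include its unswitched activity. Evidence for switching therefore requires both differences to exceed replicate scatter clearly. Flows need not add linearly, so neither difference is an exact share.

Compare flow pattern and accumulation separately in the same way. Assign to the switched form only the effects that clearly weaken in both controls.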